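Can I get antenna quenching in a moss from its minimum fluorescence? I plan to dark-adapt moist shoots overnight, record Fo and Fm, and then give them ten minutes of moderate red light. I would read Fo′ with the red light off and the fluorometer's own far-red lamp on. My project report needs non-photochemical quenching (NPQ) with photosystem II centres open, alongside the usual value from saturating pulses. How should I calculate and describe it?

**Best answer:** Putting raw readings into NPQopen = (Fo/Fo′ − 1) × Fm/Fo could understate your moss's quenching. An internal far-red lamp can make the measuring beam slightly brighter, and fluorescence rises in proportion. That lifts Fo′ while leaving dark Fo untouched.

At your working settings, switch far-red on and off several times over an inert fluorescent standard and a non-fluorescent blank. If either responds, start by subtracting the blank's offset from far-red readings and dividing by the standard's remaining on/off ratio. Keep that adjustment if it also flattens the step on a standard of different brightness.

Your result may still fall below NPQclosed = Fm/Fm′ − 1. In wild-type Arabidopsis, the corrected open value is about a third lower, but you will have to measure the relationship in moss.

Once the checks pass, you could safely write, "Open-centre NPQ was calculated after checking for, and where necessary correcting, an instrumental response to far-red." Claiming that moss shares the Arabidopsis ratio would go too far. Run the check first, and report both NPQ values separately.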